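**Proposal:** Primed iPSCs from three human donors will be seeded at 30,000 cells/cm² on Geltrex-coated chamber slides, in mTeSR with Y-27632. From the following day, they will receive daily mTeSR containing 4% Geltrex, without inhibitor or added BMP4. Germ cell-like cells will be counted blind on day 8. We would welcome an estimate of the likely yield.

**Review:** A day passes between plating and induction, and the proposal treats it as idle time. Where fate is settled early, however, postponing a stimulus can change which tissue forms, as well as when.

The stimulus here is the Geltrex overlay, and starting it at 24 hours gives mostly epiblast-like or amniotic cysts. I would expect essentially no germ cell-like cells, and three usable lines might be written off. An overlay at about 2 hours gives germ cell-like cells alongside amnion-like cells, for reasons still unresolved.

Please move the first overlay to 2 hours after seeding, using 4% Geltrex mixed cold into mTeSR with 10 µM Y-27632. Withdraw the inhibitor in a separate change at 24 hours after seeding, and keep renewing the overlay daily. With that revision, budget for roughly 20% TFAP2C/SOX17 double-positive cells on day 8, and confirm their identity with NANOG.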